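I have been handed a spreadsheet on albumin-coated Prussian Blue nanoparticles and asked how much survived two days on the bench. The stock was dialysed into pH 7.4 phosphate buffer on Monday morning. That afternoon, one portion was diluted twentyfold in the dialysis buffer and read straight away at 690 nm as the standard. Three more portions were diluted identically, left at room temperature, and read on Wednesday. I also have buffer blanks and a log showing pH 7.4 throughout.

Can Monday's standard serve as 100%? I would worry if it had been read in water. Going from water to pH 7.4 reversibly shifts the band to shorter wavelengths and lowers it by roughly a fifth within seconds, which would masquerade as decomposition. But this stock was already in the assay buffer, and the standard shares its medium and pH, so there is no step to account for.

I will subtract the blanks and calculate 100 × Wednesday's absorbance / Monday's absorbance, with no adjustment. That estimates how much of Monday afternoon's material remains.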